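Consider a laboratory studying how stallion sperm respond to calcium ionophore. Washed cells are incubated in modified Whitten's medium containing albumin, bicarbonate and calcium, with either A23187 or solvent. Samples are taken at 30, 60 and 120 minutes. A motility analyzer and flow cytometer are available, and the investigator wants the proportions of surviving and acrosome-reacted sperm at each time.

Under these conditions, motile sperm agglutinate while dead sperm tend to remain free. Gating or filtering a live-stained suspension therefore understates membrane integrity by roughly 20–30 percentage points and inflates total acrosome reaction. Ionophore immobilizes and frees living cells, creating an apparent survival benefit. Because breaking up clumps damages membranes, viability must be recorded and the cells fixed first.

Carry out incubations in the dark at room temperature.

1. Determine total motility on a separate aliquot.
2. Dilute about twentyfold to one million sperm/mL in 1 mL of Dulbecco's PBS containing calcium and magnesium.
3. Incubate for 30 minutes with 1 µL of fixable red amine-reactive dye.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for at most six hours. For storage up to 48 hours, first replace the fixative with wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA).
5. Pellet, resuspend in 1 mL of wash buffer, and pellet again.
6. Incubate in 200 µL of 1% Triton X-100 for 10 minutes. This deliberately high concentration aids dispersal.
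7. Add 800 µL of wash buffer, pellet, and resuspend in 133 µL of Accumax.
8. Stain for 10 minutes with 10 µL of FITC-PSA (about 37.5 µg/mL final, confirmed by titration).
9. Add 200 µL of Accumax and acquire.

Cells dim for viability dye were membrane-intact. Since all cells are now permeabilized, intact acrosomes are PSA-bright and reacted ones are dim. Report intact, total reacted and live reacted percentages beside motility, because live reacted cells may be immotile.

Finally, subtract percent motile from percent intact, especially in vigorous controls. A shortfall much beyond four points calls for microscopic inspection for clumps. Validation is limited to few animals and two hours of incubation, so test longer incubations and other species in the same way.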